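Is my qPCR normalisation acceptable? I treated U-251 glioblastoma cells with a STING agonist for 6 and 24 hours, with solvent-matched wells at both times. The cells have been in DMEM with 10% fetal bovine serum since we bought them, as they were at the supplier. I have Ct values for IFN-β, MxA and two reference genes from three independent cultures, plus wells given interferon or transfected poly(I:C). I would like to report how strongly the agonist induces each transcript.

Most people would calculate fold change against the matched vehicle, and that is the right choice here.

It can mislead when cells are grown in human platelet lysate. That supplement can switch on interferon signalling in glioblastoma cells, even at 2.5%, leaving the vehicle wells already stimulated. The evidence is limited, but it justifies moving such cultures into fetal bovine serum and comparing baselines. Your cells have been in bovine serum all along, so you need neither an adaptation period nor a second medium.

1. Inspect the melt curves and confirm that your no-template and no-reverse-transcriptase controls are clean. The latter matter because the IFN-β gene has no introns.
2. Check that both reference genes stay steady with treatment and that your primers amplify with similar efficiencies, close to 100%.
3. Average the technical replicates. For each sample, calculate ΔCt as the target Ct minus the mean Ct of the two reference genes.
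4. Calculate ΔΔCt as the treated ΔCt minus the vehicle ΔCt from the same culture and timepoint. Fold change is 2^(−ΔΔCt).
5. Confirm that added interferon raised MxA and that transfected poly(I:C) raised IFN-β. These controls show that the cells can respond to interferon and induce it, although neither proves that STING works in your line.
6. Run your statistics on the ΔCt values, paired by culture, with the three cultures as your replicates. Plot each culture and give the geometric mean fold change with its confidence interval.

Resting cells often have barely detectable IFN-β mRNA. If your vehicle wells fall below the quantification limit, report induction as a lower bound, since a ratio built on an arbitrary Ct would look more precise than it is. Otherwise, report the values for both timepoints as you planned.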